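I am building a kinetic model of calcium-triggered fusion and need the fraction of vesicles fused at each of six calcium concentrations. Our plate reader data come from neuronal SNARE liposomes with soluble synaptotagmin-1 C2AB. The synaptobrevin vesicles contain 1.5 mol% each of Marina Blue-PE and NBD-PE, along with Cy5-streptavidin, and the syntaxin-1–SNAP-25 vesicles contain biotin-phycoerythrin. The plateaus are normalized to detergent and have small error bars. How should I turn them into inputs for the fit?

Your fit assumes that the plateaus measure fusion, so test that first. Under C2AB stimulation, both readouts can fall substantially when the probes trade places. A model fitted to one arrangement could therefore describe your labeling choice, however small the error bars.

1. Prepare four batches. Synaptobrevin batch V1 and syntaxin-1–SNAP-25 batch T2 receive 1.5 mol% of each lipid dye plus Cy5-streptavidin. T1 and V2 receive biotin-phycoerythrin.
2. Begin at 1:600 protein:lipid and 0.25 mM lipid per population, loading each content probe at 4 µM.
3. Check corresponding batches for equal lipid concentration, protein incorporation, size and probe spectra, with and without detergent.
4. Run V1 + T1 beside V2 + T2 at all six calcium concentrations, and repeat with independent preparations. This is the decisive step. Add 5 µM external unlabeled streptavidin, leaving it out of the content detergent calibration.
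5. If available, include Munc18-1, Munc13-1, NSF and αSNAP together as an efficient reference, which should be nearly symmetric.
6. Measure E = 1 − F/F₀ at several dye densities in both membrane types. F and F₀ are donor intensities before and after detergent, corrected for dilution. At starting density x, one round of equal-sized fusion gives a baseline-subtracted, normalized signal of [E(x) − E(x/2)]/E(x), only about 15–20% at your density.
7. Titrate each content probe against the other. Added Cy5-streptavidin should saturate near 1:1, while extra phycoerythrin can keep raising the signal at fourfold excess.

Plot a separate calcium curve for each orientation. If the curves agree and contents mix, use the calibrated values in your model. If they differ beyond preparation variability, do not fit either curve or their mean as the fraction fused. Uneven vesicle participation or lipid transfer may be responsible, although neither explanation is established. No general correction factor can recover the number you need.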